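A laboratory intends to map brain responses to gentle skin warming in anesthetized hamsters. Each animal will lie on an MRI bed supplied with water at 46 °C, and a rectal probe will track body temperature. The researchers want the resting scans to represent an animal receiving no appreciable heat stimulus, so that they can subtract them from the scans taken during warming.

Does normal rectal temperature guarantee that baseline?

No. In isoflurane-anesthetized mice, it can accompany belly contact of 45 °C or more. Hamsters need their own measurements.

What should be measured?

Calibrate thin fiber-optic probes inside the magnet. Once rectal temperature is stable, read several belly contact sites directly above the pipes in a few hamsters.

What follows from the readings?

Keep the bed if all are within 2 °C of rectal. At about 40 °C anywhere, adapt the mouse solution, a grid in 36 °C air, and verify skin temperatures. Otherwise, warm the surroundings, cool the water and remeasure.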